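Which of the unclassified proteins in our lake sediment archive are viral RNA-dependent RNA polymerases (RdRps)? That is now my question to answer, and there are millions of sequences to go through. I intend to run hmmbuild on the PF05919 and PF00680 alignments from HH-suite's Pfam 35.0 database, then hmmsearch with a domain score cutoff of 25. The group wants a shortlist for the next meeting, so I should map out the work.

Above all, I must score each hit against a reverse transcriptase (RT) profile as well as an RdRp profile, and shortlist it only if it does better against RdRp. The search as I've sketched it returns chiefly RT-like proteins. If I trusted the family names, something like nine in ten entries on my shortlist might not belong there.

I can get the profiles I need from the alignments I already have, because each includes an RT-like set of sequences and a separate RdRp set. That mixing is a plausible explanation for the bad hits, though the sheer abundance of RTs and their distant kinship with RdRps could also account for them. So merely deleting the RT-like rows isn't a step I'd rely on. I want them as a competitor.

The order of work, then, starts with one tree per alignment. On each I'll mark the named RdRps to find their group, and the maturases and group II intron proteins to find the RT group. I'll extract the groups and run hmmbuild on each. Then I'll rescore all the sediment hits, put the RdRp and RT scores side by side, and apply my rule.

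Whatever is left gets two more checks. A strong BLAST hit to an RT removes a protein, and so does an RT-like core in PalmScan. If a sequence has its RdRp core intact and closely matches a verified viral RdRp throughout, its best hit is enough, but I can't expect that of the divergent ones.

Someone may ask what this throws away. The approach has been used for this kind of search, but I have no figure for the real RdRps lost, nor any test against a tougher cutoff. I'll save the rejects in their own file and bring the remaining proteins to the meeting as candidates.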